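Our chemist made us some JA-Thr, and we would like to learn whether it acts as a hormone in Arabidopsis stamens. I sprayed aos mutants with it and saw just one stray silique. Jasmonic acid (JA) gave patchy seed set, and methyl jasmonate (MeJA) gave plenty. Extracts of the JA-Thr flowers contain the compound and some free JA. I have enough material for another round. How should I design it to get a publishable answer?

Data like yours arise readily whether or not a conjugate is active. Sprayed MeJA rescues consistently, JA rescues badly, and even the genuine hormone JA-Ile gives hardly any seed. Conjugates are polar and nonvolatile, and they probably fail to reach anthers before the buds open. Your extracts mix all floral tissues, so they cannot show otherwise. The barrier is unproven and the evidence slim, so start by testing your own setup.

1. Save the JA-Thr for now. Spray groups of at least six aos plants daily for fourteen days with vehicle (0.1% Tween-20), 440 µM MeJA or 500 µM JA-Ile. Isolate the MeJA group because of its vapor. If MeJA fails, fix the experiment first.
2. Make JA-Ile rescue your condition for proceeding. This matters most. Expect the spray to fail, and do not rely on dips or 1 mM solutions. Applying it within buds is sensible but unvalidated. Alternatively, switch to COI1–JAZ binding with several JAZ proteins, which addresses receptor activity.
3. When JA-Ile rescues reproducibly, apply JA-Thr in precisely that way, with all three controls.
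4. Add aos gh3.10 jar1 plants, because ordinary aos can turn released JA into JA-Ile. Verify by LC-MS that the triple mutant makes none detectably, setting background with extraction blanks and untreated aos.
5. Report the number of responding plants as well as siliques per plant. Discount your lone silique unless it recurs.

If neither conjugate rescues, you have no verdict. If JA-Ile works and JA-Thr does not, yours is either less active or less well delivered. Rescue confined to aos suggests conversion to JA-Ile. Rescue of the triple mutant is probably independent of JA-Ile, but another metabolite could be responsible, and MeJA itself can give a little seed in that background.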